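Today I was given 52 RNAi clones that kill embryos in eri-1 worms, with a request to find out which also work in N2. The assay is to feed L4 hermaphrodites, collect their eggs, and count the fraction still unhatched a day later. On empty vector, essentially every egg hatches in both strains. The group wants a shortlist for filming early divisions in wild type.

Do I need to allow for hits changing direction? That matters when a readout can move both ways, as dye intensity can, because deeper silencing or silencing in additional tissues might produce an opposite effect. Here background lethality is already about zero, so no clone can push it appreciably lower. A hit that transfers poorly will simply kill fewer embryos or none.

The ordinary retest will do. I'll compare each clone with N2 on empty vector, include eri-1 plates to verify the feeding worked, and shortlist those with reproducible lethality.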